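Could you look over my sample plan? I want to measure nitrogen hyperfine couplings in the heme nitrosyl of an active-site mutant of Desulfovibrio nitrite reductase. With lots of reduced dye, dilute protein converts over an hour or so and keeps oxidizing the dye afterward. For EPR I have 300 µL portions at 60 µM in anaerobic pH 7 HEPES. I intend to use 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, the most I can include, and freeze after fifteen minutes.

The biggest improvement will come from adding an NO donor after reduction. Continued dye oxidation suggests that your nitrosyl releases NO and has to be remade. Two equivalents cannot sustain that, whereas excess free NO pushes the dissociation backward and could double or triple your signal.

Give your mixture half an hour, then add 30 µL of 20 mM diethylamine NONOate, made in anaerobic dilute NaOH at pH 11 or higher. Keep it capped for another hour before freezing anaerobically. Fifteen minutes would catch your mutant only partly converted, probably because reduction has to wait for the proximal ligand to let go.

This schedule has little testing across proteins. Try the same ratios first with 10 µM enzyme in a capped 1 mm cuvette, and wait for the rise at 375–380 nm to level off.

Also freeze one portion just before donor addition, and compare spin counts and line shapes. Expect mainly a five-coordinate triplet at g = 2.01, but include any six-coordinate component when fitting couplings, since the donor may change their proportions.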